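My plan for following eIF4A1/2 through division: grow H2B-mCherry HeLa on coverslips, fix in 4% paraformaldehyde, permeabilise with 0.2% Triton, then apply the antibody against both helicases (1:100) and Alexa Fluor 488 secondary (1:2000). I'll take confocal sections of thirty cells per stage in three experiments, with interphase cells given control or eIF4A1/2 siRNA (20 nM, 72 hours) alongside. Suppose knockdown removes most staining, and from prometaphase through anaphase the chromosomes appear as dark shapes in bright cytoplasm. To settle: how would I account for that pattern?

The simple reading is that eIF4A1/2 are abundant cytoplasmic proteins that fill the cell after nuclear envelope breakdown but stay largely outside condensed chromosomes. Loss of staining after knockdown identifies the signal as theirs, and H2B-mCherry confirms what the dark shapes are.

Could the preparation create those holes? Paraformaldehyde can miss briefly bound proteins, notably some transcription factors, and dense chromatin can hinder antibodies. To reverse my reading, though, either effect would have to hide a chromosomal pool about as concentrated as the bright cytoplasm. These helicases work on mRNA with the translation machinery, which is itself largely excluded from chromosomes, so I have no reason to expect such a pool. This fixation and Triton treatment also routinely allow staining of mitotic chromosome proteins.

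I would therefore describe eIF4A1/2 as mainly cytoplasmic and largely excluded from chromosomes from prometaphase through anaphase. A small amount at the chromosome surface remains compatible with that, but the dark shapes are simply space occupied by chromatin containing comparatively little helicase.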